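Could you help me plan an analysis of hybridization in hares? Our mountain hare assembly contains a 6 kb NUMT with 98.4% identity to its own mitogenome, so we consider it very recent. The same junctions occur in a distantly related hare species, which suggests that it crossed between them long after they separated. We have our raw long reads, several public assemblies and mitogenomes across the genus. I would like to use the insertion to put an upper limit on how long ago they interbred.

Your case for interbreeding depends on the insertion being younger than the species split, so test that first. Assembly or polishing can apparently write mitochondrial bases over an old NUMT while leaving its junctions correct. A copy near 90% could then read 98% and seem a fifth of its age. Ordinary inheritance would look like gene flow.

1. Retrieve the locus by its flanks from independent assemblies of both hares and their relatives. Score absence only where the flanks meet directly.

2. Make the decisive comparison by aligning every copy to the same doubled mitogenome and listing the identities. They should be almost equal. If yours exceeds those of other mountain hares by several points, suspect it.

3. Settle any conflict, or lack of independent copies, by reconstructing the interior from raw long reads that reach into unique flanks. Overwriting is an inferred explanation, and these reads let you check it. An uncorroborated identity must be labelled unverified, with a possibly much greater age.

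4. Map occupied and empty sites onto the species tree to bracket the origin. Use several genomes per species, since introgression itself can distort this bracket.

5. Date corroborated alignments exceeding 150 bp, without the control region. Below about 10 million years and above 80% identity, reconstruct the ancestral mitogenome and use (1 − f) × T. Here T is the ancestor's age, and f is the share of ancestral-to-modern differences at which the NUMT has the modern base. For older copies, divide the Kimura distance to mtDNA by Vmt + Vnuc. Take Vnuc as 2.2 × 10⁻⁹ per site per year, and Vmt as that segment's distance over twice the divergence time, averaged across species pairs.

6. Compare the result with the bracket and the NUMT's placement in a mitochondrial tree, and give a range.

Use this locus to limit the date of hybridization only if that range falls clearly after the split.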